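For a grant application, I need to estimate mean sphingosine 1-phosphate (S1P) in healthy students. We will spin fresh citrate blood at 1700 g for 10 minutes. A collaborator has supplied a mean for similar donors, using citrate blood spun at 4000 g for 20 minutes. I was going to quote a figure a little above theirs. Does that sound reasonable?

Quote slightly below theirs, provided platelet counts first show that your plasma is cleared. Your settings can remove most platelet S1P, although identical settings perform differently between labs for unexplained reasons. Their longer, harder spin can put a little S1P back, possibly from deformed red cells. If your plasma stays platelet-rich, yours could instead be much higher.

Not every lab sees this pattern, so label the estimate provisional and test it. Prepare several donors' blood both ways, count platelets, and multiply your collaborator's mean by the geometric mean of the moderate-to-hard ratios.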